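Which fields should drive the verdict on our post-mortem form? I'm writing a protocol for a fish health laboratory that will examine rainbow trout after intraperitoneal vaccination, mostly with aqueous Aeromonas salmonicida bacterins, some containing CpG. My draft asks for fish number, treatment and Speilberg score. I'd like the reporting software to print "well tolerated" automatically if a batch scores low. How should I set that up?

Make a low score print "adhesions absent or slight", since that is what it supports. Trout score low at three weeks even though single pigment spots are common after plain bacterin and most fish have fluid-swollen bellies when CpG is included. Add separate pigment and adhesion fields, each running from 0 (none) to 3 (extensive), plus fields for distension and fluid. Request early and late submissions with buffer-injected and uninjected controls, because the swelling has vanished by week ten. Release a tolerance verdict only after someone has reviewed every field from both submissions.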